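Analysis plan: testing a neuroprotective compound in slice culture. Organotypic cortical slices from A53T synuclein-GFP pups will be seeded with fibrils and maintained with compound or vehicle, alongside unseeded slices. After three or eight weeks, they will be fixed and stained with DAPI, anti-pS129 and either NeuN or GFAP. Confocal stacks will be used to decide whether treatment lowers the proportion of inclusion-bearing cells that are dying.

A quick tally of GFP/pS129 double-positive cells could credit the compound with protection it does not provide. In the intact mouse, occasional inclusions lack pS129 and often accompany pyknosis, so that tally preferentially omits dying cells. A shift towards astrocytic hosts could also resemble rescue, because they survive far longer than inclusion-bearing neurons.

An analyst blind to treatment and to the pS129 channel will therefore choose fields and identify bright compact or flame-shaped GFP, using thresholds from unseeded slices. Each inclusion will be linked to a nucleus in three dimensions. Only then will pyknosis, pS129 and cell identity be scored, with unlabelled cells retained.

The endpoint will be pyknotic hosts divided by all GFP-defined hosts, per donor animal and condition. We will also report it by pS129 status and separately for neurons, astrocytes and unassigned cells. A lower pooled value alone will not count as neuroprotection.

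These patterns may not carry over to slices. A pilot will measure them and check pS129-negative calls with anti-GFP, ubiquitin and TUNEL staining.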